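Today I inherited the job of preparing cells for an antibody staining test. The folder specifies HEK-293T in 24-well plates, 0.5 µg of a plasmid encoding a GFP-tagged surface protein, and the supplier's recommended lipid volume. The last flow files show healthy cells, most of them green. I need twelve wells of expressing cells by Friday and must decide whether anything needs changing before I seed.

Is there a reason to distrust this DNA dose? There would be in a line such as PC-3, which takes up plenty of plasmid and responds by making interferon. In those cells a standard dose can reduce the expressing fraction, probably through innate DNA sensing. I would then titrate down tenfold or more, keeping lipid fixed and leaving out carrier.

But these are HEK-293T cells. They barely express cGAS, STING or IFI16, so I have little reason to expect a gain from withholding DNA. The existing flow files also show that the recipe gives me what the staining test needs.

I will keep 0.5 µg and the recommended lipid volume. I will make one master mix for twelve wells plus a little extra for pipetting loss, and keep some untransfected wells as the negative staining control. At 24 hours I will check GFP and cell health, and at 48 hours I will harvest and stain. If expression is unexpectedly poor, I will look first at confluence, plasmid quality and the age of the reagent.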